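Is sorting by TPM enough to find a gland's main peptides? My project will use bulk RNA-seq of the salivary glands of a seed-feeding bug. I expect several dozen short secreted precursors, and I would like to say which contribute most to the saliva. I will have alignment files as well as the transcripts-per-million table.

TPM counts reads anywhere on a transcript, including a long 3′ untranslated region (UTR). Some peptide genes are covered far more deeply there than over their coding sequence, and they rank highly although little or no peptide is found. The established examples are two ant venom genes. The frequency in bugs is unknown, so use those alignment files.

For each top hit, confirm the gene's boundaries and divide mean UTR depth by mean coding depth. Compare that with well-expressed transcripts of similar total and UTR length in your library. Flat coverage lets you keep TPM, while a shared slope means tackling library bias first.

If your hit stands out and mapping errors are excluded, sort all candidates by aligned coding bases divided by coding length, and publish both lists. The second isn't necessarily the better predictor, since it could penalise coding RNA that was merely captured poorly. Where the lists conflict, analyse saliva by mass spectrometry, and use a calibrated, targeted assay before rejecting a candidate you care about.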